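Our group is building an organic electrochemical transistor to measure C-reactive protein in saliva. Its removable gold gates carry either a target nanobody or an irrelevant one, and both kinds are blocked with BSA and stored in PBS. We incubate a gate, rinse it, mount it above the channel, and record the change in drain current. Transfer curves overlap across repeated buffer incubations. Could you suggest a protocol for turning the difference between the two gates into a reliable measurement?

Your transistor converts gate potential into current, so it amplifies unwanted surface shifts along with binding. For small changes, the current shift is roughly the transconductance times the effective gate voltage shift. A BSA-blocked reference gate can change potential after meeting nontarget proteins, even if rinsing removes them. Overlapping buffer curves cannot expose this, and neither can a mass measurement. Subtracting that gate may create or conceal signal, since binding itself may supply only ten millivolts or so.

The main remedy is to condition every gate in dilute lysozyme before taking any baseline.

1. Immobilize the nanobodies from buffer with 0.1% BSA. Wash with the same buffer and then with 1× PBS.
2. Leave sensing and reference gates overnight at 4 °C in 10 nM lysozyme, made up in 1× PBS.
3. Wash with 1× PBS, and equilibrate for 15 minutes in blank sample buffer at room temperature.
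4. Wash with 0.001× PBS, and acquire the baseline transfer curve in that electrolyte.
5. Expose gates for 15 minutes to sample adjusted to physiological ionic strength. Wash and measure exactly as for the baseline.

Validate with spare reference gates, some conditioned and some not, using your entire calibration range and saliva depleted of C-reactive protein. Conditioned gates should fluctuate no more than they do in blanks. If the others pass as well, the extra treatment is optional.

View each gate's response before taking differences, and make sure that the sensing gate still tracks concentration. Test it with unrelated proteins too, as two nanobody coatings can shift opposite ways. Count a detection only beyond three standard deviations from the mean of protein-exposed references, on the side that binding produces.

Experience with this treatment is limited, its mechanism is unknown, and clinical samples can still move conditioned references, so keep watching them. Your analyte is acidic and may attract lysozyme. If that interferes, find another dilute protein blocker that stabilizes the reference without costing target response.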